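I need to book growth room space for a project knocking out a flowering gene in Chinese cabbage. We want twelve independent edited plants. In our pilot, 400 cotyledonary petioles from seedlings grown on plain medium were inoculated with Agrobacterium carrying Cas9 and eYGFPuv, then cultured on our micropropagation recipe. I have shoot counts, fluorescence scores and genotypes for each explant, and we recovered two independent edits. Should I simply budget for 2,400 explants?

Counts like yours arise from a chain of events: a cell receives the construct, is edited, and regenerates despite having been infected. Infection typically removes one to two thirds of shoot production and can raise the tissue's auxin requirement. Multiplying your pilot by six builds those losses into the budget, so recover what you can before booking.

The key change is to germinate the sterilised donor seed on 50 µM tenoxicam, which damps plant immunity. Expect something over a third more shoots. Use it for germination only, because supplying it in co-cultivation or shoot induction medium does not help.

Run a second pilot with treated and solvent-only seedlings, ideally using three replicates of 50 explants each, plus uninoculated explants as a baseline. Excise the cotyledons, give the petioles a two-second dip at an OD600 of 0.2, and co-cultivate in darkness for three days at 23 °C.

Next, transfer them to medium containing cytokinin, NAA, silver nitrate and an antibiotic to clear the bacteria. Your micropropagation recipe may now be short of NAA, so use extra inoculated explants to compare its present level with several higher ones at fixed cytokinin. Use neither kanamycin nor hygromycin, as both cost shoots. Keep about ten explants per plate at 25 °C under 14-hour days. After 25–30 days, count all shoots, find the positives under 365 nm light, and root and genotype them.

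Then calculate the budget from the improved conditions:

Explants needed = 12 ÷ (independent edited plants ÷ explants inoculated).

Count at most one event per source explant unless genotyping separates them, and add a generous margin, because a rate based on a few edits is imprecise. Do not just discount your 2,400 by the expected shoot gain. That gain rests on limited evidence at a single dose and does not establish how many more edited plants you will get.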